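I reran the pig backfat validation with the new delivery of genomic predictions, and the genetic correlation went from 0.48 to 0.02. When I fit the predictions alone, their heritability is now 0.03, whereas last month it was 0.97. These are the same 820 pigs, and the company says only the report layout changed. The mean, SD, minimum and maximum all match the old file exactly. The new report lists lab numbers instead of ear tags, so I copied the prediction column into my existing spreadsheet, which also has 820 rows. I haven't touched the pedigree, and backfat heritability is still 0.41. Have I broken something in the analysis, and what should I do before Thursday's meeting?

Almost certainly the predictions are attached to the wrong pigs, and your model is fine. The new report is probably sorted by lab number, so pasting the column shuffled the values against your ear tags. Shuffling preserves the mean, SD and range but destroys both the resemblance between relatives and the link with backfat.

To confirm it, sort copies of the old and new prediction columns by value. If all 820 match, only the order has changed.

Ask the company today for the key linking lab numbers to ear tags, or find it on your sample submission sheet. Rebuild the data from the untouched report, joining by ID with a merge or an exact-match lookup. Import IDs as text to preserve leading zeros, and check for 820 unique matches with none left over. Each pig's new prediction should then equal its old one, and the rerun should return a heritability of 0.97 and a correlation of 0.48. If the values still disagree, send the company a few examples, because their key or export may be wrong.

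If the key doesn't arrive by Thursday, present last month's 0.48 with its standard error, and say that the reformatted delivery is awaiting ID matching. Leave out the 0.02, and make sure nobody selects pigs from the pasted spreadsheet.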